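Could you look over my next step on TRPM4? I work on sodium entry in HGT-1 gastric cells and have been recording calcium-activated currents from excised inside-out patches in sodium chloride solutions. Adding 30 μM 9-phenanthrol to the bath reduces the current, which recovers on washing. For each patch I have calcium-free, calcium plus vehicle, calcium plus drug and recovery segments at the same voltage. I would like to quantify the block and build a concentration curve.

A hasty verdict that blockers are unusable in HGT-1 cells would throw away good recordings. The trouble arises in SBFI measurements of intact cells. There, 9-phenanthrol overlaps the dye's spectrum, nicotine lowers resting sodium, and 500 μM TPPO adds a caffeine-sized signal that conceals TRPM5's contribution. Those experiments need knockdown as their primary test.

You are measuring current across excised membrane, so there is no fluorescence for the drug to distort. Proceed with the standard analysis.

1. Subtract the calcium-free current from each segment to remove leak.
2. Average the vehicle and recovery currents as your control, which allows for modest rundown.
3. Calculate fractional block as 1 − I(drug)/I(control).
4. Apply concentrations from about 1 to 100 μM, holding calcium, voltage and DMSO constant.
5. Fit a Hill curve using patches from several independent cultures, and report the IC50 with its uncertainty.

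Describe the result as a calcium-activated current reversibly inhibited by 9-phenanthrol, consistent with TRPM4.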